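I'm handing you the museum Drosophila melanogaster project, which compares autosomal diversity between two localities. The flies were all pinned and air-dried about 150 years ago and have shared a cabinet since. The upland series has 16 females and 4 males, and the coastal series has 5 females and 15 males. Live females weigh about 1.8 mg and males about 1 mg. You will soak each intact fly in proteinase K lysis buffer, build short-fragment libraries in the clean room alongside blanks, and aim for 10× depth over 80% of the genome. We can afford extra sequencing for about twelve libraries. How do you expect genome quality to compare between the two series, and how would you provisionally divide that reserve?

The easy forecast is that upland wins, since its flies averaged about 1.64 mg alive against 1.2 mg for coastal. But that is only a 1.4-fold advantage in starting tissue, and what we need is enough distinct, mappable fragments after 150 years. Survival of those can vary far more than that.

So what else does body size do? Air-drying was the only preservative, and nucleases and gut bacteria kept working until the water was gone. A female has less surface for her volume and a bulky, moist abdomen, so she should have spent longer decaying. Some of her extra mass is also yolk, which adds little nuclear DNA. If later aging has brought fragments close to the shortest length we can map, a modest amount of extra early breakage could remove much of the usable material. The shared cabinet makes storage an unlikely source of difference, but it cannot undo those first days.

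Could the extraction favor females again? Soaking an intact fly depends on buffer getting in and DNA diffusing out, so yield needn't rise in proportion to mass. The pin wound helps both drying and access, and is relatively larger in a male. Pin corrosion could damage DNA, but nothing suggests the series had different pins. Males will have half depth on the X, which doesn't matter for an autosomal comparison, provided we judge coverage on autosomes.

That leaves more tissue competing with faster drying, and I lean toward drying, although labs report mixed results on whether larger specimens fare worse. It is an inference, and unknown collecting conditions could overturn it. If it holds, though, damage and missed heterozygotes would track locality and could pass for a diversity difference, even with clean blanks.

Before releasing the reserve, I'd use the first reads to project unique autosomal coverage for each library, comparing sexes within each locality. That tests the forecast and avoids paying to resequence exhausted libraries.

With moderate confidence, then, I expect better genomes from the male-rich coastal series. Pencil in nine top-ups for upland and three for coastal, mainly for females in both.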